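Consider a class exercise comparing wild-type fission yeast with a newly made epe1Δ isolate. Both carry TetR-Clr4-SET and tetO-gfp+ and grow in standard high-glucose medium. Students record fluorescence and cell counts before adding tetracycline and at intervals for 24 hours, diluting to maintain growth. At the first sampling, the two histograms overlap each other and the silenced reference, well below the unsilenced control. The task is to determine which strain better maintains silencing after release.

Use the standard release analysis. It becomes misleading when a strain or medium weakens silencing before tetracycline, as git3Δ and low glucose appear to do at this reporter. In those cases, late fluorescence mixes poor initial silencing with later loss, and normalization cannot separate them. Here both strains begin with the same silenced distribution, as expected for wild type and epe1Δ in ample glucose, so their subsequent behavior can be compared directly.

Set the off gate at the 99th percentile of a GFP-negative strain and keep it fixed. At each sampling, calculate retention as the current off fraction divided by the initial off fraction. Calculate doublings as the base-two logarithm of the fold increase in cell number, allowing for dilutions, and plot retention against both hours and doublings.

Expect wild type to brighten over the day while epe1Δ remains mostly off. Higher retention after the same number of doublings can be read as better inheritance of silencing. No preliminary sorting or additional reporter is needed.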